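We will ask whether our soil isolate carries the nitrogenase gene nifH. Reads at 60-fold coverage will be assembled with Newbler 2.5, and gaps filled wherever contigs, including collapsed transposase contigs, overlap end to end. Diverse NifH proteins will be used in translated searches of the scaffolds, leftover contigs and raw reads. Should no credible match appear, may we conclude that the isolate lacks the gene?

Thin sampling is the usual objection to a claim of absence, but at 60-fold coverage a whole gene is very unlikely to go unread.

I also considered the all-or-nothing joining rule, since rigid criteria lose true cases that are atypical. A collapsed repeat often ends in sequence from one of its loci, so good bridges at the others are refused and those gaps stay open. That may well happen here. To produce a false absence, however, refusing a join would have to remove sequence from the search. You are searching leftover contigs and raw reads too, so any sequenced part of nifH is available however many joins fail.

A negative result would support your conclusion. Keep the joining step as written, run the searches, and report that the isolate has no recognisable nifH.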